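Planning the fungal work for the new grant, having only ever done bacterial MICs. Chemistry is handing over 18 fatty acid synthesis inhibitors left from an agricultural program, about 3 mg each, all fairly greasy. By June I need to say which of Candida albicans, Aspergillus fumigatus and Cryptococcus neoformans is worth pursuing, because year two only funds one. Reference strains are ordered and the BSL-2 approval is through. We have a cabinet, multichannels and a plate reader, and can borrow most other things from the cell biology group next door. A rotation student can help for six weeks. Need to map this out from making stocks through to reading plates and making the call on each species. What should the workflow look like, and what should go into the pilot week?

Use CLSI microdilution (M27 for yeasts, M38 for Aspergillus), but also test Cryptococcus in host-like 5% CO2 before choosing. Air can hide its susceptibility to fatty acid synthesis inhibitors, though each compound needs checking.

1. Aliquot 6.4 mg/mL DMSO stocks. Dilute in DMSO, then RPMI-MOPS without serum or Tween, to 0.125 to 64 µg/mL (1% DMSO).
2. Inoculate about 10³ yeasts/mL or 2 × 10⁴ conidia/mL, at 35°C.
3. Read Candida at 24 hours, Aspergillus visually at 48 and Cryptococcus at 72, recording 50% and complete inhibition.
4. Pilot three compounds with cerulenin, voriconazole and QC strains, checking precipitation. Pair Cryptococcus plates in air and next door's CO2 at matched temperature, checking control growth and pH.
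5. Screen all 18 on three days, with Cryptococcus in both atmospheres. Trust reproducible shifts of at least fourfold.
6. Retest hits with serum and, separately, fatty acids, since host lipids may bypass inhibition. Fatty acid rescue alone isn't disqualifying.

Choose the species where several compounds retain activity in serum and against clinical isolates while sparing mammalian cells. Never drop Cryptococcus on air results alone.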